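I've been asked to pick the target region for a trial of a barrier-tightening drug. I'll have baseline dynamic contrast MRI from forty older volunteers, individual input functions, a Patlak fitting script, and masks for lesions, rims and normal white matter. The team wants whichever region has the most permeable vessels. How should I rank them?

Sorting by slope is tempting, but these regions needn't contain equal amounts of the thing that leaks. A large, fairly tight surface can pass as much as a small, porous one.

The Patlak slope combines permeability with vessel surface, so I could pass over a sparsely supplied lesion whose walls are the worst of all. Nor will plasma volume (vp) simply fix that. If lesion vessels are fewer and wider, vp overstates their relative surface.

I'll list vp beside each slope and see which way it goes in our lesions and rims, because other labs' findings are mixed. I'll give the team repeated-measures contrasts with and without vp as a covariate, including confidence intervals. If a region's lead disappears on adjustment, it stays on the shortlist, since its vessels may still be leakier.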